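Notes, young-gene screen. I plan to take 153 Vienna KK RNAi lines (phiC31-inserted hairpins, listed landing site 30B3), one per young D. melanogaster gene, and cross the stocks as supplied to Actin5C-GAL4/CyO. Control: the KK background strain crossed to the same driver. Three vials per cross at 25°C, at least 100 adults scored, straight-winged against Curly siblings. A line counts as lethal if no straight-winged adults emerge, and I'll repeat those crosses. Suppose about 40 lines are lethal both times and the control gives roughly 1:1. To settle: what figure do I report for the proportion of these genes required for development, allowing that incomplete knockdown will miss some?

The tempting figure is 40 of 153, or 26%, reported as a minimum because weak knockdown misses some genes. It is a minimum only if essentially every lethal cross results from silencing the intended gene.

The chain begins with the stock. The KK host has two landing sites, at 30B3 and 40D, and roughly a quarter of the lines carry a construct at 40D, usually in addition to 30B3. In straight-winged offspring, GAL4 binds the UAS sequences at both. At 30B3 it produces the hairpin, but at 40D it also drives the neighbouring gene tiptop, which can kill pupae with a strong ubiquitous driver. Curly siblings lack GAL4 and survive, exactly as they would with an essential target. The background strain has no UAS construct, so it gives 1:1 either way, and repeating a cross repeats the artefact.

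The scale is enough to change the answer. A quarter of 153 is about 38 lines, almost the whole observed count. Not every carrier need be completely lethal, but even half would account for about 19 of the 40. Further along the chain, hairpins may silence other transcripts, including the close paralogues that young duplicates often have, while incomplete knockdown leaves some essential genes uncounted. These errors act in opposite directions and cannot be assumed to cancel.

No proportion of required genes can yet be reported, and 26% is not a lower bound. The supportable statement is that 26% of the lines were lethal with this driver, probably in substantial part because of 40D. The stocks should be tested by PCR at both sites, and a hairpin-free 40D UAS line crossed to the driver. Carriers should be retested after recombining away the 40D insertion, or replaced. Lethals confirmed with an independent reagent or mutant, divided by the number of genes validly tested, then give a defensible minimum.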